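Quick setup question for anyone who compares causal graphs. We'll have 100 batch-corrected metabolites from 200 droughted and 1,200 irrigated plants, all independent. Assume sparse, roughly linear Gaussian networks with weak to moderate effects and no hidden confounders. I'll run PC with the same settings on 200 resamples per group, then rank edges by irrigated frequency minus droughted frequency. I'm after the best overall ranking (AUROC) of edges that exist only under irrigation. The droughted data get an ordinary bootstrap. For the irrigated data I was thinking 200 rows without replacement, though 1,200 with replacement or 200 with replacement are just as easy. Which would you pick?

With 100 metabolites there are 4,950 pairs, and sparsity means that nearly all are unconnected in both groups. Overall AUROC will therefore depend mostly on whether irrigation-only edges outrank those empty pairs, with shared edges forming a small share of the negatives.

If I picture an edge with a large positive difference, what besides irrigation could have put it there? Using 1,200 rows, it could be a shared edge that the droughted sample lacks the power to find. That is a real risk, and the attraction of matching at 200. It could also be a chance correlation that keeps recurring across resamples. But an ordinary bootstrap roughly doubles the overall variance of a null test statistic at either sample size, so bootstrapping both groups in full gives broadly comparable false-edge tendencies. Drawing 200 from 1,200 produces no such inflation without replacement and little with it, so equal row counts would not actually equalise the two procedures.

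Now I picture a true irrigation-only edge scoring near zero. A partial correlation of 0.15 gives an expected Fisher statistic of about 2.1 with 200 rows, against 5.2 with 1,200. PC deletes an edge as soon as any tested conditioning set fails to reject independence, so at 200 that edge will often vanish, and weaker ones will sink among the empty pairs. Averaging over subsamples recovers some of the information in the full dataset, but small selection frequencies are easily swamped by subtracting a noisy droughted frequency. Both 200-row options have that problem.

So the trade is between promoting some shared edges and losing weak true ones. A promoted shared edge is one misplaced negative among thousands, whereas a lost true edge can fall behind a large fraction of them. Matching would be more attractive if the aim were a clean top twenty, or separating specific edges from shared ones alone.

For overall AUROC with sparse networks and these effect sizes, I expect the extra power to win. I would pick 1,200 with replacement.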